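"No clear zone, so no inhibitor" would be my hasty reading of a soil bacterium screened for blocking a penicillin-destroying enzyme. Yet weak producers can appear with tenfold more penicillin, probably because partly blocked enzyme then stops protecting the indicator bacteria.

I also read about CORVET, a membrane-linking complex that can look dead on vesicles designed for its relative HOPS. It needs far more of the lipid PI3P. In each case, the positive control is too easily satisfied to expose the gap.

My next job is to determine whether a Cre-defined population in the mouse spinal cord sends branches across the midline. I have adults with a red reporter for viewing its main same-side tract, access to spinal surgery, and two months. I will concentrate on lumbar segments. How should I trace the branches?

I would be tempted to let a conspicuous target vouch for an inconspicuous one, which could sit below detection. The tract is my strong producer or HOPS, and I might wrongly call the population uncrossed. Reporters can miss whole pathways in cortical layer 6b, probably through weak labeling, though I can only suspect that here.

Since the visible tract proves nothing about sparse branches, I will inject a strong Cre-dependent, membrane-bound GFP AAV and allow three to four weeks. Unlike those assays, mine also needs one-sided delivery, to distinguish arriving fibers from local ones. I will include large injections, verify that green somata are red and unilateral, and search serial sections of the opposite gray matter as well as the commissures.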